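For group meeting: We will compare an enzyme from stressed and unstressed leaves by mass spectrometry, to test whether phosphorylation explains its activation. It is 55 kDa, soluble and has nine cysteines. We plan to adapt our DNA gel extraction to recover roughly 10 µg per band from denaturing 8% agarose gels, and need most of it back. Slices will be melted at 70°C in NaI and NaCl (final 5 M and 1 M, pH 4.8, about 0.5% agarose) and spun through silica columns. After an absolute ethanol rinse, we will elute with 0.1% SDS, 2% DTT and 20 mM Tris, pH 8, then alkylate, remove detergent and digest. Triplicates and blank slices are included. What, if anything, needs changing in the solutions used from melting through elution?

Let's start with the melt, since the phosphates have to survive it. Phosphoserine, phosphothreonine and phosphotyrosine should tolerate a brief spell at 70°C and pH 4.8, and denaturation takes care of phosphatases. The agarose is dilute and sitting in a strong chaotrope, so it should stay dissolved. Ethanol should keep protein on the silica while washing out NaI, and any NaCl left behind can go during detergent removal. Mildly alkaline SDS is a reasonable eluent, though we haven't measured how much it releases.

But the iodide does more than dissolve the gel. Air and light oxidize it to iodine, and acid and heat encourage that. Would there be enough to matter? Ten micrograms of a 55 kDa protein is about 0.2 nmol, carrying 1.6 nmol of cysteine. A millilitre of melt holds 5 mmol of iodide, so oxidizing just one part per million gives enough iodine to attack every thiol. DNA has no thiols, so success with DNA tells us little here.

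With nine exposed cysteines, I'd expect disulfides and possibly cross-linked material that elutes poorly. Iodine can also overoxidize cysteine, oxidize methionine and tryptophan and, more slowly at this pH, iodinate tyrosine. Doesn't the DTT in the eluent rescue us? It reverses disulfides, but leaves most of that other damage. We could lose protein and scatter the peptides we want to quantify across unexpected masses. Triplicates would all share the problem, and blank slices have no enzyme to reveal it.

So the protection has to be there before heating. Sulfite is the usual preservative for NaI, but it can add about 80 Da to cysteine, an unwelcome mass in a phosphorylation study. DTT reduces iodine even at this pH, and we already use it downstream.

I'd add fresh DTT, around 50 mM, to freshly made, colourless NaI/NaCl before the slices go in, and leave the rinse and eluent as they are. Since we need most of the protein back, measure recovery from one known 10 µg band before committing the leaf samples.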